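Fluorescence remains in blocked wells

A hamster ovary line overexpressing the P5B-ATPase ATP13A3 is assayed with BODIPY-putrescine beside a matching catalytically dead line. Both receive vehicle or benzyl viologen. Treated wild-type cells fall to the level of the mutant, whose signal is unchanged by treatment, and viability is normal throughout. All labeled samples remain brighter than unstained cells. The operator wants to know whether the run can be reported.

The usual control is benzyl viologen, and its weakness is that inhibition does not reliably transfer between cell lines or related transporters. For example, it can spare uptake driven by overexpressed ATP13A4. The warning sign is a treated wild-type sample that stays near vehicle and far above the mutant. For ATP13A4, the remedy is a 30-minute pretreatment with 10 µM of the competing substrate MGBG.

Here the drug brings wild-type cells down to the mutant level without harming them. It therefore works in this combination of cells and transporter. Keep it and report the run.

Subtract the unstained background from each mean. Take wild-type minus mutant fluorescence under treatment, divide by the same difference under vehicle, and subtract that ratio from one to obtain the fraction blocked. Matching treated signals give a value near one. The remaining fluorescence is shared with the mutant, so it does not depend on the introduced pump's activity. Describe the extra uptake as sensitive to benzyl viologen, without claiming that the drug binds ATP13A3.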